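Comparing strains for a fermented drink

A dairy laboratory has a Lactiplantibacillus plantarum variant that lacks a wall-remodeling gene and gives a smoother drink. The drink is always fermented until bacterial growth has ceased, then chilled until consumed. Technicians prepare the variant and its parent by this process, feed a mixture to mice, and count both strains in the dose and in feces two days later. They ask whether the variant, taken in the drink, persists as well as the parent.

Stationary cultures can hide an envelope mutant's weakness, which matters when the aim is to judge a gene's general role in colonization. This question concerns a product consumed only after growth has ended, so the tested cells are the relevant ones and no exponential-phase group is needed. For each mouse, divide the fecal variant-to-parent ratio by the ratio in the dose. Average the logarithms and back-transform the mean and its confidence limits. A tight interval around one supports comparable persistence at two days with stationary-phase dosing.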